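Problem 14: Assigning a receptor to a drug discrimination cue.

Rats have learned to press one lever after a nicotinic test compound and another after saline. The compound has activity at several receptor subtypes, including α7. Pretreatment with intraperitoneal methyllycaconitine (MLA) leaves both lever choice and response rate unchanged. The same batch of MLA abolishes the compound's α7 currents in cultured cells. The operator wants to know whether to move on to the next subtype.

The MLA was applied directly to the cells, but in the rats it had to cross the blood-brain barrier, which it does poorly. Mouse brain α7 occupancy may be only around 16% after 10 mg/kg. By the competition factor 1/(1 − f), where f is the fraction occupied, about 20% more agonist would overcome that. Keep α7 on the list.

Remedy: Let measured occupancy decide which blocker you use. NS-6740 is a good candidate, approaching full occupancy in mice at 10 mg/kg subcutaneously. Reports on MLA conflict, and mouse values may not transfer, so assay about four rats per dose at the session's pretreatment interval. From forebrain α7 radioligand binding, calculate percent occupancy as 100 × (1 − treated specific binding/vehicle specific binding).

Confirm that NS-6740 inhibits the compound's α7 currents, and screen it against the other targets. Then test a nearly saturating dose against a low compound dose that reliably produces drug-lever responding. Include the blocker alone and a known α7-mediated response as controls. Only then does unchanged lever choice weigh against α7 channel activation.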